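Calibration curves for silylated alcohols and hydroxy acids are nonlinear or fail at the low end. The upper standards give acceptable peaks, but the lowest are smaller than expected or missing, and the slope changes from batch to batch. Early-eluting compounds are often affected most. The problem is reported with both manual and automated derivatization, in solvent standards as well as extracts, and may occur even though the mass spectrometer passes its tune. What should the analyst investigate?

Investigate adsorption and derivative breakdown in the inlet and column first, since active sites remove proportionally more at low levels, and tuning doesn't test for them. Inject a freshly diluted, pre-derivatized high standard alongside an alkane. If the derivatives fall disproportionately, fit a deactivated liner, trim 20 to 30 cm of column and check for leaks.

If that dilution is linear, preparation is responsible. Suspect moisture, and use fresh reagent, dry solvents and consistent heating, typically 60 °C for 30 minutes. Also compare standards with and without blowdown, because volatile analytes are easily lost at dryness.

If early alkanes suffer too, check splitless time and start the oven about 20 °C below the solvent's boiling point. Labelled internal standards, added before preparation, help stabilize the slope.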